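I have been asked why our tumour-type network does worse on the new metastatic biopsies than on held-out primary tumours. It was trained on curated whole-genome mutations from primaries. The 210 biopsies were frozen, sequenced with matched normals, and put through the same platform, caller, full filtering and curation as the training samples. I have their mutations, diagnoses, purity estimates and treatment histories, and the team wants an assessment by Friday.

My first thought is of what happens when a model trained on curated mutations receives another pipeline's unfiltered calls. One recurring false substitution, tied to a particular context, can then cause most of the loss, and it pays to remove candidate classes one at a time.

But these biopsies had the same processing and full filtering as the training set. No failed calls reached the network, so there is no gap between unfiltered and filtered inputs to recover. This needs an ordinary comparison of cohorts.

I will start with accuracy per tumour type, with confidence intervals, and a confusion matrix. Then I will reweight the primary results to the biopsies' mix of types, since having more of the difficult cancers could lower the average by itself. I will also check for diagnoses the network was never taught.

Within types, I will relate errors to purity, mutation count and prior therapy. Low purity hides real mutations, and some treatments add new ones. Friday's report will say which of these differences track the errors and whether we should add metastases to the training set.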